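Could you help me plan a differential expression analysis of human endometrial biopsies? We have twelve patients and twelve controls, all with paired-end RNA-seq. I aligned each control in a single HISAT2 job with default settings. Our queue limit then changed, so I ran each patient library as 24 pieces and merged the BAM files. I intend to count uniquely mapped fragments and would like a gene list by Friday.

First, realign the patient libraries whole, like the controls. HISAT2 learns splice sites as it runs, and these appear mainly to add alternative placements rather than break ties. Each piece learns fewer sites, so some multimapped reads look unique and enter your patients' counts, potentially mimicking upregulation. Expect roughly 1–2% more unique reads and around a tenth fewer secondary alignments, with almost no movement in alignment rate. Evidence for those sizes is limited, so compare one patient's old and new files on both counts. Then build your gene list from the consistently aligned libraries.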